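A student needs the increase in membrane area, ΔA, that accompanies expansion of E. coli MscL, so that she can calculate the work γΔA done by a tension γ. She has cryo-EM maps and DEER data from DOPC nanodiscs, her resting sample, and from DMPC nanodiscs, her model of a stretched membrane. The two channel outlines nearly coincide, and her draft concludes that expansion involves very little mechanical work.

**1. Does her subtraction measure the area of expansion?**

It probably compares two closed channels. Thin bilayers favor flattened channels in liposomes, but thickness in bulk is an unreliable predictor inside a scaffold. Both her lipids leave MscL closed in discs. DSPC, despite its longer saturated chains, promotes expansion when assembled well under its melting temperature of about 55 °C. One unproven explanation is that a shortage of lipid within a fixed area creates tension. Cold alone is insufficient, because chilled DMPC does not have this effect.

**2. How should she prepare a better second sample?**

She should dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM, then mix His-tagged channel, untagged MSP1D1 and lipid at roughly 1:1:80, confirming that there is space for several lipid rings. After 40 minutes at room temperature, she should remove detergent on adsorbent beads overnight at 4 °C and isolate loaded discs by nickel affinity. DOPC in the same scaffold remains her control. Heating or extra lipid might weaken the effect, although neither has been tested.

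**3. What must she establish before calculating the work?**

She should first screen by DEER, labeling a tolerant site on a moving helix. A pentamer gives two distances per state, and reduced pump efficiency limits multispin artifacts. With the measured distribution P and simulated closed distribution Q each summing to one, she calculates the overlap Σ√(PQ) and the earth mover's distance Σ|F_P − F_Q|Δr, where F is cumulative probability and Δr is bin width. A useful sample repeatedly gives less overlap and more distance than the control.

She then collects a large image set, classifies it without symmetry first, and seeks flatter particles with wider pores. Increased deuterium uptake at the pore entrance provides independent support. Her resulting ΔA will be approximate and will describe partial expansion, so she should not report γΔA as the work of full opening.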